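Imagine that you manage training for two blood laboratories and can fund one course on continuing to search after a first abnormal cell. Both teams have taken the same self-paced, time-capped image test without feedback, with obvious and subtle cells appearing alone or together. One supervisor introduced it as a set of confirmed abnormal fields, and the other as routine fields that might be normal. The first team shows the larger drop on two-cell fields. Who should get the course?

You cannot choose yet. Remember how that drop is built: we multiply a person's hit rates for obvious and subtle cells alone, then take away their rate of finding both together. You can earn a worse score simply by doing better on lone cells.

And what does "confirmed abnormal" make you do? You stare until you find something. Once you have one cell, the assurance is used up. So it raises the baseline, leaves two-cell success much the same, and can create a gap as large as the effect you came to measure. That magnitude is only a rough guide, and it is unverified in professionals.

Pull the scores apart. If the teams find both cells equally often and differ only on singles, you have no evidence of poorer second-cell detection. Look also for single-cell misses that run out the clock.

Then retest everyone under one script: "A field may contain zero, one or two abnormal cells." Include normal fields and let people submit nothing, as routine work does. Compare both components again, and only then spend your money.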